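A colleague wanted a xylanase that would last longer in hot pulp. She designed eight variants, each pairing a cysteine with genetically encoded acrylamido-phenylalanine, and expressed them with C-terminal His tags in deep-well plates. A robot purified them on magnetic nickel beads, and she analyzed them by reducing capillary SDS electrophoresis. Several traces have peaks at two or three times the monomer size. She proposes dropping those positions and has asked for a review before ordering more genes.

Every variant carried a His tag and sat on nickel beads while bearing a reactive side chain. In myoglobin, tagging with nickel purification can produce dimers and oligomers even at good staple sites, whether the residue is acrylamido-, chloroacetamido- or vinylsulfonamido-phenylalanine. Her ranking could therefore reflect the preparation. The evidence is qualitative, does not extend to xylanase, and leaves open whether tag, resin or buffer is responsible. She should compare both routes before dropping anything.

1. Insert a TAA stop ahead of the tag in the doubtful variants. Cleaving the tag later may leave chains that have already joined.
2. Choose an ion exchanger and pH from the enzyme's isoelectric point and stability. Cation exchange works below the isoelectric point and anion exchange above it. Mild acidity, if tolerated, should slow thiol reactions.
3. Lyse in low-salt buffer, clarify, load, and elute with rising NaCl. Check fractions for amber-truncated chains, which the tag previously excluded.
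4. Concentrate the full-length protein and leave it overnight near pH 8.5 to help open staples close.
5. Return it to neutral buffer, and remove any remaining dimer by gel filtration. Keep a sample from before this cleanup for a fair comparison.
6. Run that sample on SDS-PAGE beside the tagged preparation and unstapled parent. Quantify the dimer, the parent-like band and the faster band expected from a long-range staple.
7. Treat a portion with iodoacetamide and measure its intact mass. Acrylamide stapling leaves mass unchanged, but an unreacted cysteine gains 57 Da.
8. Measure melting temperature and xylan hydrolysis, since a closed staple can fail to stabilize and can impair catalysis.

Positions that become mostly monomeric without the tag belong back on her shortlist. Where closure remains partial, she should try chloroacetamide before moving the site.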